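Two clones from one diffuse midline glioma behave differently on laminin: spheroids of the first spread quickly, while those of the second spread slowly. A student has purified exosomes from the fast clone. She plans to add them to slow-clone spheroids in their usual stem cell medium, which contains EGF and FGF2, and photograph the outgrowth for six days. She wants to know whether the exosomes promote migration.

**1. Why might active exosomes show no effect?**

The slow clone already has its own exosomes and plentiful growth factors, so its response may be saturated.

**2. What should her first experiment include?**

She should lower recipient secretion with a GW4869 dose verified to reduce vesicle release without harming viability. She then compares donor exosomes with plain liposomes, under both inhibitor and matched DMSO.

**3. Which comparison matters most?**

Exosomes versus liposomes under GW4869 matters most. Restored migration shows that donor exosomes support movement when the recipient's supply is reduced, though not that they accelerate untreated cells.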